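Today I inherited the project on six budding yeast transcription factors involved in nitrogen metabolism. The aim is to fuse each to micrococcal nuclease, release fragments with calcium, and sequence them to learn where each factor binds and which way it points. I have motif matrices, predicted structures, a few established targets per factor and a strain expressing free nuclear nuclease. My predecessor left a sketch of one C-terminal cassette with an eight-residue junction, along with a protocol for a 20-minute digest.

A quick run of that sketch could label a bound factor a nonbinder and count stray late cuts as sites. Eight residues need not tighten anything and can abolish cleavage, probably when a folded domain holds the terminus away from DNA. With a long flexible tail, trimming probably changes little anyway.

First, I will redesign the cassette with about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG with a few joining residues. The epitope must stay between factor and enzyme because it makes up most of the spacer.

Second, I will inspect each structure and favor the terminus held closest to DNA. That is my best route to direction. Where a tail or domain intervenes, I should be ready for cuts on both flanks and consider the opposite end.

Third, any short linker gets tested beside the long one, factor by factor. An expressed fusion that fails to cut gets a longer linker before I doubt its binding. The evidence is thin and does not separate length from composition, so 33 is only my starting point.

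Fourth, I will call sites at about 30 seconds and read orientation at motif matches with p < 0.001, since weak matches can lack asymmetry. The 20-minute sample is optional, and its poor-motif peaks need independent validation. Their meaning is disputed, and they might be nonspecific cuts near real sites, which free nuclease would not rule out. I can put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.

Fifth, I will align sites by motif strand and average fragment ends per base over 100 bp windows. I will multiply counts by genome size divided by mapped fragments and subtract the identically scaled control.

Finally, known sites should exceed random regions by roughly tenfold or more. Then I can compare flanks. One-sided cutting indicates orientation, symmetry leaves it unresolved, and cuts inside a bipartite motif may mark an exposed spacer.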